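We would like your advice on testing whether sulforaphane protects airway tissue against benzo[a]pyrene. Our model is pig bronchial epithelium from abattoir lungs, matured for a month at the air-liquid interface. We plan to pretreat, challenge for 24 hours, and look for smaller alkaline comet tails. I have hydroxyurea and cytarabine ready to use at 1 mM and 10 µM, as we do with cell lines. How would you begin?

Begin by lowering those inhibitors. At full strength they raise background damage in differentiated bronchial cultures, which could leave little measurable response for sulforaphane to reduce. Make 0.25 mM hydroxyurea with 2.5 µM cytarabine your provisional basal dose. Because pig tissue may differ, compare your usual mixture, three successive twofold dilutions and no inhibitors over 24 hours. Give each condition either vehicle or about 0.57 µg/cm² apical benzo[a]pyrene. Start the protection experiment once a mixture shows clear benzo[a]pyrene damage without itself causing cytotoxicity or lifting controls beyond 20–30% tail DNA.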